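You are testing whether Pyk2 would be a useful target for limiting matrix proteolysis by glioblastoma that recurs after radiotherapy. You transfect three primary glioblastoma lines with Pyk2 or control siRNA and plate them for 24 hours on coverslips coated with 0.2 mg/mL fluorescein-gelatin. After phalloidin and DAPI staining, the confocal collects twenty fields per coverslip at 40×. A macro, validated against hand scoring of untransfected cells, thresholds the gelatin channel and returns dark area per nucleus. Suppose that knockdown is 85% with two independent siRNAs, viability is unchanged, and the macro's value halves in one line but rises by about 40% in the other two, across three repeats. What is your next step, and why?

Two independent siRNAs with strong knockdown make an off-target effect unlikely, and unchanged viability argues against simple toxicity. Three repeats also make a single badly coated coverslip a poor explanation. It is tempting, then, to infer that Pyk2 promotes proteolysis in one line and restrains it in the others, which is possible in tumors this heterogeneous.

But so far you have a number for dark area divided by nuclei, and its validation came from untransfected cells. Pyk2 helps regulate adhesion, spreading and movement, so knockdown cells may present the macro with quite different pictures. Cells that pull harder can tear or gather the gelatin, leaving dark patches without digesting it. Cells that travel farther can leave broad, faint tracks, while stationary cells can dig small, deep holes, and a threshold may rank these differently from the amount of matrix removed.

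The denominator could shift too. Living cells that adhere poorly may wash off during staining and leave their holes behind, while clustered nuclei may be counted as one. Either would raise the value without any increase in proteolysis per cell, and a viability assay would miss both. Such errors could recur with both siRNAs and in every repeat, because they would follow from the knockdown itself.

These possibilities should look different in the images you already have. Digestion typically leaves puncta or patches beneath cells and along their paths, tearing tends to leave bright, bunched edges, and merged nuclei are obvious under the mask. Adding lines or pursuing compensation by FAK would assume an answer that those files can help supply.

Which of these errors could survive a recount by hand? Merged nuclei would be corrected, but a person outlining dark patches could include a tear just as the macro does. True digestion holes are also tiny, so one strip of gelatin pulled off the glass could outweigh those of several cells. If knockdown cells grip or pull harder, dark area could rise even while proteolysis falls. That is a risk, and only the images can show whether it happened in these lines.

My next step would be to inspect the raw gelatin and phalloidin images from control and knockdown cells in all three lines, with identities concealed, looking specifically for pulled, folded or torn matrix. I would score sharp gaps beside bright, bunched gelatin as tears, report their area separately, and recalculate digestion per nucleus from the untorn regions. If some gaps remain ambiguous, I would repeat that condition with a broad metalloprotease inhibitor, which should suppress digestion while leaving mechanical gaps. I am confident that this comes first, though unsure whether the reversal will survive, and until then I would not read the rise as greater proteolysis.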